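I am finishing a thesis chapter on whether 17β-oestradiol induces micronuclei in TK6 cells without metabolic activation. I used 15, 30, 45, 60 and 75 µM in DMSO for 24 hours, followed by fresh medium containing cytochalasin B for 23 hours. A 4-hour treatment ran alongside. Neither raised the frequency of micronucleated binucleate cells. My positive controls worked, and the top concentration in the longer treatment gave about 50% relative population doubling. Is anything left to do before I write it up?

Yes, you need a 48-hour exposure. Oestradiol can be negative after one day and positive after two, with the same recovery. Neither reaching the toxicity target nor waiting after washout makes up for that second day. Possibly the slowed cells need longer to reach mitosis while still exposed.

Seed at 100,000 cells/mL the day before dosing. Treat concurrent sets for 4, 23 and 48 hours, each with its own controls. Wash, add cytochalasin B at 4.5 µg/mL, and harvest at 27, 46 and 71 hours respectively. Keep about 75 µM as your starting ceiling, with close spacing below it, since the extra day adds little toxicity. Confirm that by counting parallel cultures without cytochalasin B. Dilute before any culture reaches one million cells/mL, and correct the counts accordingly.

Ideally, run this three times. Look for a significant, concentration-related increase outside historical control limits at acceptable toxicity. If only the longest arm responds, write it up as positive after 48 hours. The evidence for this timing is narrow, so avoid calling it optimal.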